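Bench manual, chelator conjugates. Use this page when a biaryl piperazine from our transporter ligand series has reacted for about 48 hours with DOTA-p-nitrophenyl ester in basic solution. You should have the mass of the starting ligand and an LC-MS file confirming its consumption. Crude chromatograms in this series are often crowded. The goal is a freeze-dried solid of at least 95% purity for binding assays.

1. Extract ions for neutral masses of amine + 386.18 + 121.02n, with n from 0 to 3. Values above zero represent conjugate whose chelator bears extra p-nitrophenyl groups, which immediate purification would waste. Check each batch, since abundance may vary, and go to step 5 if they are absent.
2. Leave the solvent and base in place, because removing base is expected to slow cleavage. Warm a small portion first for any ligand of unknown stability.
3. **Stir at 70 °C for 3 hours.** This is the step that recovers material, as the extra groups detach and leave the desired conjugate.
4. Reanalyze a cooled sample, looking for a larger product peak and no adducts. Do not rely on released p-nitrophenol, which leftover reagent also supplies. The timing is only a working value, so extend it with hourly checks if necessary, but stop if decomposition begins.
5. Evaporate the cooled mixture and run C18 HPLC with water/acetonitrile and 0.1% TFA. Follow 317 nm to avoid p-nitrophenol, then lyophilize qualifying fractions free of adducts and metal complexes.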